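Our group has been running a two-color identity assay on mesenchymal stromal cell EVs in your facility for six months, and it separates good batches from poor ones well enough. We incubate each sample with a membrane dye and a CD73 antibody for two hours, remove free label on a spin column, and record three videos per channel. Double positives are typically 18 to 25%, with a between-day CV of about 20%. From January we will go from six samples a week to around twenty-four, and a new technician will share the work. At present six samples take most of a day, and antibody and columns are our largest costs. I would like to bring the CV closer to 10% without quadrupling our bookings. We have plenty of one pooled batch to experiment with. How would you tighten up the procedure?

I'd first find where the variation arises, with the columns as my main suspect. Stain three pooled aliquots on each of three days, reading each twice, to separate preparation, reading and day effects. Then:

- Titrate antibody in a small volume at fixed particle input, and use the lowest saturating amount.
- Try dilution instead of columns, keeping them only if label-only blanks stay high or batch rankings change.
- Count at least 500 double positives per sample, bringing counting error below 5%.
- Stain twelve samples together from one master mix, outside booked time, and test a one-hour incubation. Some labels interfere when added together. Yours may not, but compare each channel's positive fraction with its single stain once, and try adding any suppressed label first.
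- Lock acquisition settings and include a single-use frozen pool aliquot every run, normalizing to it if day effects persist.

Aim for two sessions weekly, and have the technician match your pool results before running batches.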